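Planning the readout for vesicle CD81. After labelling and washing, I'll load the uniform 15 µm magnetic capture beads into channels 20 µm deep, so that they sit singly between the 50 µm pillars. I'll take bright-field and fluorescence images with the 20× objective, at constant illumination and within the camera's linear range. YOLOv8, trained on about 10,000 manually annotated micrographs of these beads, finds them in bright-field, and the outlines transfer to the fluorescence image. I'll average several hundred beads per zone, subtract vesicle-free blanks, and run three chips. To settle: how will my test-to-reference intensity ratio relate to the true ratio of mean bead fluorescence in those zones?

I first wonder whether the detector could select an unrepresentative set of beads. It works in bright-field, where a 15 µm magnetic bead looks the same whatever its load of tiny vesicles, so missed beads should cost me numbers without favouring bright or dim ones. False detections would dilute the mean, but uniform, isolated beads are easy to distinguish from 50 µm pillars with that much training. Even a 2% difference in false detections between zones would shift the ratio by only a few per cent.

Next I consider what the beads themselves do to the light. Their polymer can autofluoresce, and their iron oxide absorbs some excitation and emission. The vesicle-free blanks remove the added background, along with chip fluorescence and antibody sticking, while absorption scales both zones alike and cancels. It would matter only if the zones held different beads or the test signal were barely above the blank.

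Finally, I check the geometry. A 20 µm channel prevents stacking and leaves only about 5 µm of vertical play, so focus and light collection should be similar in both zones. Using the same objective also keeps the transferred outlines in register.

I therefore expect my blank-subtracted test-to-reference ratio to closely match the true ratio of mean vesicle-dependent bead fluorescence, with no appreciable systematic inflation or compression. With a rough bead-to-bead variation of 30% and 300 beads per zone, sampling contributes about 2.5% uncertainty, and the three chips will show any additional variation.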